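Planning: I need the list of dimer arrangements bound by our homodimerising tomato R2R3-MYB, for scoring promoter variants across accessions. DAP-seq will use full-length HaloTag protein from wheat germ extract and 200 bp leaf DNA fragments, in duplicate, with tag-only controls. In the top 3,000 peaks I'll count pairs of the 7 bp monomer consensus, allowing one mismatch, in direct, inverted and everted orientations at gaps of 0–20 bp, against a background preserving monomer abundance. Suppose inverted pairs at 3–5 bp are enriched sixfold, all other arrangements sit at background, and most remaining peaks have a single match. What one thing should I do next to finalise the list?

The tempting move is to write down inverted pairs at 3–5 bp and call the other peaks monomer sites. Before doing that, I need to ask whether my search could have missed an arrangement, because an omission would make me score damaging variants as harmless.

Could the enrichment itself be misleading? My background preserves monomer abundance, the tag-only controls cover sticky DNA, and sixfold at neighbouring spacings is what a protein contact with slight flexibility should produce. I'll keep that entry. Leaf methylation could hide individual sites, but is unlikely to erase one geometry across the whole genome. Gaps beyond 20 bp would fit on my fragments, though such loosely tethered sites could reasonably be scored as separate monomers, so widening the window gains little.

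What bothers me is all those single matches. Counting consensus pairs only works if each subunit reads much the same seven bases in a dimer as it does alone. A partner held in place by protein contacts can accept a much poorer site, or prefer different bases, and two MYB domains on different faces of the helix might share base pairs. I allowed only one mismatch and started at a gap of zero. An overlapping or altered second site would therefore be recorded as a single match, with its arrangement sitting at background or never tested. Real monomer binding would give the same tally, so my counts cannot distinguish them.

The sequences I already have can. I'll align the single-match peaks on their match, orient them by strand, and run de novo motif discovery across the core and about 25 bp either side, against unbound genomic matches with similar base composition. A hidden partner should appear as extra sequence preference at a fixed offset in a subset of peaks, including offsets that overlap the core.

That anchored analysis is my next step. I'm confident of the inverted class but unsure it stands alone, so I'll add any composite recovered in both replicates, and otherwise close the list at inverted 3–5 bp.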